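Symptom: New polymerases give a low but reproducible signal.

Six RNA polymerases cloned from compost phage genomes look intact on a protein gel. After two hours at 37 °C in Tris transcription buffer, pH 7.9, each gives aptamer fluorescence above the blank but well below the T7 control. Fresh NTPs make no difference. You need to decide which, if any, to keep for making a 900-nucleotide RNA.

Possible cause: The buffer may be too alkaline. Certain phage polymerases have a narrow optimum around pH 6.5 and show only about a sixth to a half of their best output under T7 conditions. This rests on very few enzymes, so test yours directly.

Remedy:

1. Keep all six until you have tried pH 6.5. A retest at 7.0 can still look poor, while 6.0 may already be past the peak.
2. Repeat the reactions, including T7, at pH 6.5 in MES and pH 7.5 in HEPES, both at 40 mM. Verify pH in the warm mix containing magnesium and NTPs.
3. Dilute the products into one neutral dye buffer before reading, since acidity alters reporter fluorescence.
4. For anything still weak, cover pH 6–9 in steps of 0.5. Then revisit promoter, temperature and magnesium.
5. Rank by each enzyme's highest blank-corrected reading relative to T7's highest.
6. Make the 900-nucleotide RNA with the finalists. Multiply purified mass by the full-length fraction on a denaturing gel to obtain usable yield.

Prevention: Put pH 6.5 on the first plate of every new panel.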